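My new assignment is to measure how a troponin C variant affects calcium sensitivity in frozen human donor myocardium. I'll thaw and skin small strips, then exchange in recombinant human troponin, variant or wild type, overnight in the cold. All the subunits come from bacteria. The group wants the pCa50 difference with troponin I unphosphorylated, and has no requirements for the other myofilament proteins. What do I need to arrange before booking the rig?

My first need is to find out what the strips carry after exchange. It's tempting to call them unphosphorylated because the added protein is, but some native troponin always stays. In freshly skinned cardiac muscle, exchange can also leave more phosphate than dilution predicts. Whether frozen human tissue behaves that way is unsettled, so I'll look.

I'll run a Phos-tag Western for troponin I on the recombinant complexes and on strips collected before exchange, directly afterward and after a mock force experiment. That last sample should have the same times and temperatures as a real run, because it tells me the state in which I'll be measuring.

For each lane, mol Pi/mol is (1P + 2 × 2P)/(0P + 1P + 2P), using the intensities of the unphosphorylated, singly phosphorylated and doubly phosphorylated bands. If the value is low after exchange and stays low, I can go straight to mechanics.

Otherwise, or if I can't get a blot, I'll try lambda phosphatase first, immediately before recording. I'll mount each exchanged strip and rinse it three times in rigor buffer (in mM, 25 imidazole, 152.6 potassium propionate, 1.5 MgCl₂, 10 EGTA and 1 DTT). Three rinses follow in the same buffer with the EGTA swapped for 1 mM MnCl₂. The strip then spends one hour at room temperature in the manganese buffer with 3,000 units/mL enzyme. Finally, I'll wash it in relaxing solution three times for ten minutes, set sarcomere length near 2.1 μm and record the curve.

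The enzyme also acts on other proteins, including myosin-binding protein C, so variant and wild-type strips must get identical handling. If I treat, I'll blot the measured strips too, and compare pCa50 once both groups read low.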